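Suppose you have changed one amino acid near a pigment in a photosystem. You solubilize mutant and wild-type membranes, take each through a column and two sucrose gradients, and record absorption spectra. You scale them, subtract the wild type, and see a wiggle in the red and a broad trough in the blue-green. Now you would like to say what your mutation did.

Announce a missing carotenoid, and you may be blaming the mutation for your purification. Loose carotenoid can ride along unequally, even through two gradients, and it absorbs at 350–520 nm. Replicates may just repeat that bias. So put both samples through one more gentle sucrose gradient, side by side. Take the same band, measure and scale identically, and subtract again. Now lay the two differences together. Did the trough vanish while the red stayed put? That was loose pigment. Did it merely shrink? Spin again. Consider assigning only what persists to integral pigments.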